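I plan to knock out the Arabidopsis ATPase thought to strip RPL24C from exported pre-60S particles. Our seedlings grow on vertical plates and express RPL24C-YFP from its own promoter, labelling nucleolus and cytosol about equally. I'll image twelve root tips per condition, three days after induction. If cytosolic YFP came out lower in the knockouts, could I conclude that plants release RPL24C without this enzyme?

Consider what that brightness contains. YFP shines whether its carrier is on a particle or floating free, and when one signal covers two states, losses from one can wipe out gains in the other. An antibody that recognises both singly and doubly phosphorylated protein has this weakness: a drug turns one form into the other, the band barely changes, and the drug seems ineffective.

Your tag is as undiscriminating as that antibody, and your cytosol is bright from the outset. Bound RPL24C could grow within a shrinking total, and you would dismiss an enzyme that the plant needs.

In Arabidopsis meristems, cytosolic RPL24C-YFP does fall when release is blocked, unlike its yeast and human counterparts. Nobody knows why, but it means that dimming cannot support your conclusion.

Image YFP-NOG1-1 instead. It is normally nucleolar, and the yeast pathway suggests that it cannot leave the particle until RPL24C has gone. At three days, using identical settings, look for background-subtracted cytosolic intensity above the range of control roots. Then isolate cytosolic 60S fractions from callus six days after induction, and test for RPL24C enrichment by mass spectrometry.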